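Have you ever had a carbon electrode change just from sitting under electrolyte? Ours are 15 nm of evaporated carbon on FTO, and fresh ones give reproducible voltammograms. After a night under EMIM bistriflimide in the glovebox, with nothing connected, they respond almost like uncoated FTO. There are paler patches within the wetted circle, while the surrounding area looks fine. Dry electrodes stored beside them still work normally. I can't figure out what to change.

My best bet is that the carbon is lifting off the FTO. Pale patches confined to the wetted area, together with an FTO-like response, point to exposed oxide. Evaporated carbon adheres weakly, and 15 nm on FTO, whose roughness is often comparable to that thickness, is likely to have pinholes. Liquid can enter through them and creep along the interface without any applied potential.

I'd change the surface preparation first. Sonicate the FTO in detergent, water and isopropanol, dry it well, and give it 10 to 15 minutes of UV-ozone or a few minutes of oxygen plasma just before coating. Then deposit 30 to 50 nm, with rotation and tilt if available. If transparency isn't critical, 2 to 5 nm of titanium underneath, deposited without breaking vacuum, should help adhesion, though you'll need to check the background current.

Two other causes are worth testing. An O-ring or the rinsing may be tearing weakened carbon, especially if damage starts at the rim. Wet or acidic electrolyte could also be helping to undermine it, in which case try a fresh batch dried overnight under vacuum at 60 to 80 °C.

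To tell these apart, leave drops of your current and freshly dried liquid on an unclamped electrode that has never been cycled, and photograph them before and after a night, without rinsing. Damage under both points to adhesion, damage under only the old liquid points to its purity, and no damage implicates the cell, rinsing or prior cycling. Include one of the improved electrodes in the same test.

Meanwhile, examine a failed electrode under a microscope for flakes or curled edges. Raman mapping will confirm loss if the carbon bands near 1350 and 1580 cm⁻¹ vanish in the pale patches.

Until it's fixed, add electrolyte just before measuring and use a fresh electrode each session. If long soaks are essential and the films still fail, switch to glassy carbon or pyrolyzed photoresist on quartz.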